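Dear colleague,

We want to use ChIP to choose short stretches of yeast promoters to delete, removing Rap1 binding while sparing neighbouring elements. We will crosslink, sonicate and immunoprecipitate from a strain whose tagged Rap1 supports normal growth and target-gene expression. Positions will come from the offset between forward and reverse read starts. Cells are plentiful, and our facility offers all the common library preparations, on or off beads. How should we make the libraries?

**Reply**

Many would worry that the tag disrupts Rap1, but normal growth and expression are reassuring.

Notice that your information resides in the boundaries of the captured molecules. Each has a left edge before the protein and a right edge after it. Any preparation that draws new boundaries can lose that relationship, even though further cutting sounds like a way to close in.

Among your options, on-bead Tn5 tagmentation does this. It scatters each strand's starts to both sides of the site, probably because the enzyme keeps uncrosslinked pieces from washing away. Inserts also run longer, probably because long fragments are easier targets. You would get poorer coordinates than with ligation, and might delete the wrong stretch.

Ligate to the ends that sonication made. Shear consistently short, elute, undo the crosslinks and purify. Follow end repair and A-tailing with T4 DNA ligase and adapters, then index by PCR. Remove dimers, on a gel if necessary, keeping the short inserts. Measure the distance d between strand lobes at isolated motifs, move each strand inward by d/2, and design your deletions around motifs near the smoothed summits.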